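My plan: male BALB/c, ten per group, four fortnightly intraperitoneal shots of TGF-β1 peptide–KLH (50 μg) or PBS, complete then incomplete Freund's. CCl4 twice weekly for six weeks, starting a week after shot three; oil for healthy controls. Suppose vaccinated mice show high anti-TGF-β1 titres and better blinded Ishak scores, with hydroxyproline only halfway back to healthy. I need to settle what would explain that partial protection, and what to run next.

Your vaccine differs from PBS by KLH as well as the peptide, so the carrier deserves a thought. A strong response to it could shift cytokines and liver macrophage behaviour. To explain your result, though, it would have to remove about half the excess collagen through six weeks of repeated toxic injury. Provided the PBS group also gets Freund's, as I read it, both arms already share the much stronger inflammatory stimulus. A Th2-leaning response in BALB/c would, if anything, favour fibrosis. KLH could nudge the effect size, but is unlikely to account for it.

The more useful question is how much blockade those titres represent. Binding to peptide on a plate does not measure neutralization of native TGF-β1, which is stored latent in matrix and activated right beside its receptors. Antibody should be present when CCl4 starts, after three shots, but could easily intercept only part of that local signal. Even complete neutralization would leave TGF-β2, TGF-β3, PDGF and continuing hepatocyte death to drive stellate cells. A halfway result is therefore unsurprising, and fits with better Ishak scores, which describe architecture and not collagen mass.

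I would read this as real, partial protection, most likely from incomplete neutralization of TGF-β1 in the liver, with other pathways supplying some of the remaining fibrosis. Next, test purified serum IgG against active TGF-β1 in a Smad reporter assay, checking the other two isoforms too, and measure liver phospho-Smad2/3 and α-SMA. Then compare the vaccine with a saturating dose of a TGF-β1-neutralizing antibody and its isotype control, including KLH plus adjuvant to confirm specificity. If the antibody lowers signalling and hydroxyproline further, the vaccine's potency is limiting. If collagen stays halfway, the remainder is probably independent of TGF-β1, and residual phospho-Smad would point towards the other isoforms or activins.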